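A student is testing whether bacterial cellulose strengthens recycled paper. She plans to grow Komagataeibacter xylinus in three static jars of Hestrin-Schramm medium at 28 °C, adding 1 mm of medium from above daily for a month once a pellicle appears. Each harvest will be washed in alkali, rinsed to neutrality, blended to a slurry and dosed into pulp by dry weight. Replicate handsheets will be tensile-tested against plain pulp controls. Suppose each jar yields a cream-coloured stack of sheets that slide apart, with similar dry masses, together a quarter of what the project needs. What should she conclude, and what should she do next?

The sliding sheets most likely record the feeding schedule. Komagataeibacter makes cellulose where medium meets air, and liquid added from above can cover the existing pellicle so that a new one forms over it with little attachment. That would be a defect in a wound dressing or any other product requiring one thick, continuous membrane. Here the harvest goes into a blender, and any strengthening comes from dispersed fibrils bonding to pulp fibres, so adhesion between the original layers should matter very little. Thin sheets may even wash and blend more easily.

The cream colour is also unremarkable, since trapped cells and Hestrin-Schramm medium tint raw pellicles, and the planned alkali wash should remove most of that material. Contamination is unlikely without fuzzy growth, an unusual smell or a jar that differs from the rest. Similar dry masses suggest a reproducible process, although they do not show that it is an optimal one.

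The real difficulty is quantity. Static production depends largely on the area exposed to air, so deeper medium in the same jars would probably add little. Adjusting the feed to fuse the layers could consume another month with no gain in mass, while shaking risks favouring cells that no longer make cellulose. More surface under the same conditions is the most predictable route, with yield likely to rise roughly in proportion.

She should conclude that the culture works and was simply too small, with the effect on paper still to be tested. She should keep the first harvest and grow the remaining three quarters in nine or ten more jars of the same size, fed exactly as before, then wash, blend and make the handsheets as planned.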